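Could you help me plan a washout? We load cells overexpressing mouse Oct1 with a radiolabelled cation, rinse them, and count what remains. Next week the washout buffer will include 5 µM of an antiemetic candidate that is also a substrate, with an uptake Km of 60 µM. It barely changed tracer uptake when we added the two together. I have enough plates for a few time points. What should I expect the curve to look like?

Most people would calculate occupancy, 5/(60 + 5), or 8%, and predict slightly faster release. However, a second substrate can slow efflux, possibly by accumulating and blocking export from inside. Neither low occupancy nor unchanged uptake excludes this. Allow for retention roughly doubling within two minutes, although that estimate rests on one OCT1 pair and may not transfer to yours. Compare candidate with plain buffer at zero, 30 seconds, and 2, 5 and 10 minutes, including empty-vector cells. Divide treated counts by buffer counts. Ratios reproducibly above one indicate slowed release.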